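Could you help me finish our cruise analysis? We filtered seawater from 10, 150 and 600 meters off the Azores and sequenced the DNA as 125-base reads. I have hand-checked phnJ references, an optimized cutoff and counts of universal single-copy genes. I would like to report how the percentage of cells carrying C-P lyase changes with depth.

Add phnI and phnM first. Despite careful references, phnJ can run about ten times higher than an obligate partner and trend oppositely, probably through spurious short matches.

Divide each gene's hits by its length and average copy number in carriers, then by your mean length-normalized single-copy count. At each depth, look for ratios near one and matching best-hit taxa. Recompute from the lineages common to all three.

Report a depth trend only when it is unanimous. Where conflict persists, publish all the percentages and provisionally lean toward the lower, taxonomically sensible ones.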